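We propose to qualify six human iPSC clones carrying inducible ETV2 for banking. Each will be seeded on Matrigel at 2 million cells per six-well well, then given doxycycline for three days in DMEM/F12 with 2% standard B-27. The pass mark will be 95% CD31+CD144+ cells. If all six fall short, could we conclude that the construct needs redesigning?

All six tests share a premixed supplement. Such mixtures can carry an ingredient that hinders the process being scored, and it will handicap every candidate together. Consistent failure then looks like a fault in the design.

Standard B-27 contains insulin, which lowers purity when ETV2 alone drives conversion, for reasons that remain uncertain. Your scores will probably run low, and you could discard good clones along with a sound construct.

The 95% benchmark belongs to induction in plain, insulin-free DMEM/F12, so remove the B-27. Advanced DMEM/F12 also contains insulin and won't do instead. Rinse nearly confluent monolayers, give 1 µg/mL doxycycline with daily medium changes, and score at 72 hours, accepting that cell numbers will drop. Since clones can differ, try each at 1, 2 and 3 million cells per well in three independent runs before fixing the pass mark.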